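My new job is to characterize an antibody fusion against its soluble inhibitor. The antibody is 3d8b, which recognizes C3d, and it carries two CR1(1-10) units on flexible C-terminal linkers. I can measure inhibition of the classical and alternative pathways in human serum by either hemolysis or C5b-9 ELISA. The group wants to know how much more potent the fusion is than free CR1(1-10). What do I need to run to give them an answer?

My instinct is to say twice as potent and confirm it in whichever assay is easiest. That would mislead them. In human serum, this family runs about 6 to 12 times as potent per mole as the monomer in the alternative pathway, well beyond the domain count. It is a potent classical inhibitor as well, but the large gain isn't there. Both readouts show this pattern, so running one pathway by two methods wouldn't reveal it.

I need four curves: monomer and fusion in the alternative pathway, and the same pair in the classical pathway. Within each assay, the pair gets identical serum conditions. I'll plot moles of whole protein, without doubling the fusion's concentration.

Next I'll divide the monomer's IC50 by the fusion's for each pathway and set those ratios side by side. I shouldn't pencil in two for the classical result, since attachment site affects activity, especially there.

If the ratios differ, my first move will be to try a separate expectation from each. The group will get two figures, each named for its pathway.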